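An electrophysiologist would naturally assume that a chelator, added to mop up stray zinc, simply cleans the recording bath. In cultured cells, however, it makes the proton channel Hv1 open more readily. Albumin, a real activator, then appears inactive, probably because both favour the same channel state.

Cell biologists similarly trust a fluorescent tag as a harmless reference for a toxic protein. Cells with poor protein quality control can die from the tag alone, so dividing by it conceals their vulnerability. In both cases, the reference already contains some of the effect being sought.

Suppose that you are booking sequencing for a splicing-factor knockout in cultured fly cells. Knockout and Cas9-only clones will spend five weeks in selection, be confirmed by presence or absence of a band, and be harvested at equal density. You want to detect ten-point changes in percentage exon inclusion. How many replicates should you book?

That depends on the gap between the groups, and your reference is heavily processed, which could narrow it. Like the chelator or the tag, selection might do part of the treatment's work, here by leaving controls with little factor. Replicates would then agree closely on an underestimate, and regulated exons would be missed.

Cas9-only clones can show a band yet fall far below parental expression. This is known from one virus-infected line and needs checking in fly cells. Since selection cannot be left out like a bath ingredient, do the following before booking.

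1. Blot several controls beside a dilution series of parental lysate, with a loading marker.
2. Keep those near the parental level.
3. Pilot known target exons in these, the knockout and parental cells.
4. Set replicate numbers from the pilot's variation, and book all three groups.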